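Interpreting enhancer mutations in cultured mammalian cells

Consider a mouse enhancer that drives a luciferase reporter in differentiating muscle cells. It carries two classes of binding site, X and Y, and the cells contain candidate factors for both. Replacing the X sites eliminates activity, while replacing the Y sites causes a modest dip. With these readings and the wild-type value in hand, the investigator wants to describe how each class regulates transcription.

Most people would first rank the losses and call X strongly activating and Y weakly activating. However, X may serve to prevent repression through Y. Removing Y then reveals little, because its repression was already blocked, while removing X lets Y shut the enhancer down. Depleting the X factor cannot separate these explanations, as either predicts a loss.

The deciding construct lacks both classes of site. Assay it with the other three in the same experiment, normalize to a co-transfected control, and calculate the effect of losing Y in each background:

With X intact, the effect is Y mutant − wild type.

With X lost, the effect is double mutant − X mutant.

A negligible or slightly negative first value and a clearly positive second indicate counter-repression, although X may activate as well. Two positive values indicate an ordinary repressor opposing an activator. Failure to rescue leaves X a plausible activator that could still be countering an untested repressor.

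How often enhancers work this way is unknown, so test the double mutant before naming either role.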